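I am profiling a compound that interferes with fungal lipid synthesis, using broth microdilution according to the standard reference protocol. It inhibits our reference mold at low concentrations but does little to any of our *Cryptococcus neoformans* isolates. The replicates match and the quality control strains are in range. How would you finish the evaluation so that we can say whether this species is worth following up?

Run the cryptococcal assay side by side in air and in 5% CO2 before you decide. The reference protocol supplies less than a hundredth of the CO2 found in tissue, and this yeast can tolerate a membrane-directed compound in air yet succumb at host levels. Replicates and quality controls share the same atmosphere, so they cannot warn you.

1. Make duplicate twofold dilution plates in RPMI 1640 with 165 mM MOPS at pH 7, leaving out serum and Tween 80.
2. Seed both from a single suspension at 1,000 cells/mL in 200 µL per well, and apply gas-permeable seals.
3. Give one plate each atmosphere for 72 hours, with both incubators at 35°C.
4. Verify the pH and control growth, then find the lowest concentration with no visible growth.
5. Calculate shift = air MIC ÷ CO2 MIC. A repeatable shift of at least fourfold is credible.

Continue if potency in CO2 comes close to that against your mold, and deprioritize if both plates are negative. The supporting evidence is narrow, so your compound may show no shift.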